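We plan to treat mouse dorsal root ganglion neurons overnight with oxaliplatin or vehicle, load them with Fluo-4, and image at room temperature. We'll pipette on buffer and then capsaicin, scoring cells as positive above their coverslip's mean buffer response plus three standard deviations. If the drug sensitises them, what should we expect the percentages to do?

Your definition of a response rests on a control manipulation being silent. When such a control acts on the readout, the real effect shrinks by comparison. The "inactive" drug analogue CLR03, for instance, harms serum-starved fibroblasts at high doses for unknown reasons, lowering their signal and making its active counterpart seem a feeble inhibitor.

Your buffer delivers a mechanical push, to which oxaliplatin-treated human nociceptors can respond. I can only suspect this in mouse neurons, but if it happens, the treated cutoffs will rise. Your percentages could then stay level or fall despite sensitisation.

Plot buffer amplitudes by treatment, and look for a tail of large responses in treated cells. To stop those from setting the threshold, choose a fixed upper limit beforehand, above the pooled buffer noise of vehicle cultures and below clear capsaicin signals, provided that the two separate well. Keep your formula, but substitute that limit whenever the formula exceeds it. Report cells whose buffer response passes the limit as a separate percentage.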